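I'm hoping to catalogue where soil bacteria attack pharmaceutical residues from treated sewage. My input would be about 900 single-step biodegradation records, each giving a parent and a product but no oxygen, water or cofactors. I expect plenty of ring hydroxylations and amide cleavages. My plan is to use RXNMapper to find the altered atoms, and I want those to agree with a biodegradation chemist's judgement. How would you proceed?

Begin by mapping about 100 records, hydroxylations included, with both RXNMapper and maximum common substructure (MCS) alignment. In MetaQSAR's mammalian reactions, RXNMapper gives experts' exact sites about half the time and MCS two thirds. If that carries over to soil bacteria, your catalogue would contain needless errors.

Inspect the atom pairings wherever labels differ. Keep RXNMapper if differences are scarce, and move to MCS if it corrects faulty pairings. If sound pairings give sites your chemist rejects, revise the labelling rules. Chemical rules make the largest difference in MetaQSAR, lifting MCS past 90%.

A labmate asks, "Can we count on MCS for bacteria, and what if it gets them wrong too?"

You can count on it only as far as your sample supports it, because its advantage is not established for biodegradation, and two mappers can agree yet both miss the chemist's site. Where both maps are wrong, first try restoring the omitted co-reactants and remapping. That is an unproven repair, so look at the new maps and label any that remain wrong by hand.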